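A target sheltered from a reagent tends to seem scarce or unresponsive. In cellulose analysis, acid converts a powder into measurable sugars. Coarse, clumped grades can resist the standard soak and read low in glucose, probably because their interiors are reached too slowly. Milling and longer soaking improve recovery.

Likewise, spraying the active hormone JA-Ile on plants that lack it can leave them sterile, possibly because their anthers are sealed within buds. A volatile relative restores fertility, but its success says nothing about delivery of JA-Ile. In each case, the easier material gives false reassurance.

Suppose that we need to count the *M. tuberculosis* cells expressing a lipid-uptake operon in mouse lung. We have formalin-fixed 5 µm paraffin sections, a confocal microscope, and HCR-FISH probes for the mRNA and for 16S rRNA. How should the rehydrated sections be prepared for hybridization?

The transcript, like the anther or the grain's core, is enclosed. Ordinary heat, protease and lysozyme leave the capsule and mycolic acids largely in place, probably admitting enough probe for rRNA while undercounting mRNA-positive cells. Take the layers in order, with RNase inhibitor present and enzymes at 37°C.

Digest the capsule for an hour with amylase and pullulanase. Apply 1% SDS for 15 minutes at room temperature, then proteinase K, achromopeptidase and 2.5 minutes of 0.2 M HCl. Release mycolic acids with 1 mg/mL TDM hydrolase and 1.5 mg/mL lysin B for two hours. Give 10 mg/mL lysozyme for an hour, and finish with retrieval at 95°C for 15 minutes. Because not every laboratory finds a benefit, verify it against conventional pretreatment using an mRNA known to be expressed.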